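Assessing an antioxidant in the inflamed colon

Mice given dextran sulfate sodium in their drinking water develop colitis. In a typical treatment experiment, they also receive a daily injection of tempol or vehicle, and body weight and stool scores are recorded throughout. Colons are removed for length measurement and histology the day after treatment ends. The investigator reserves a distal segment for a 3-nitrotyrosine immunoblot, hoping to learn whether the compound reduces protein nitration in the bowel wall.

This schedule assumes that nitrated protein preserves a history of the whole treatment. That assumption fails in imiquimod-inflamed mouse skin, where the signal drops within 30 minutes of tempol and recovers by 24 hours, although the disease eases. A colon taken a day after dosing might also conceal real activity.

Support for the skin timing is slim, and the colon needs its own pilot. Collect tempol and vehicle groups 30 minutes after injection, several hours after it, and when the next dose would fall due. Keep the stage of colitis matched, and offset the injections so that each dissection happens on time. Freeze the segments at once, lyse them in 2% SDS containing protease inhibitors, and blot about 50 µg of protein. Express total lane intensity relative to a loading control.

Establish that colitis raises the signal above that of healthy colon, and then assess tempol against its time-matched vehicle. Use an interval that shows suppression for the main experiment, state it in the report, and finish clinical scoring before the terminal dose.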